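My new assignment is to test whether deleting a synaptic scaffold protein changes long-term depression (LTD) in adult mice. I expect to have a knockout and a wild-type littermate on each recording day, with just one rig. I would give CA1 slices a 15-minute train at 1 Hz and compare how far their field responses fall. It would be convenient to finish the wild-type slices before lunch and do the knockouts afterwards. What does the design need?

If I dissect both mice first thing, that running order makes every knockout slice hours older than its control. In rat CA1, those hours matter a great deal. LTD only emerges some time after slicing, and an aged deficit seen at 3–5 hours has largely gone by 5–7. I can't assume that timetable for mice, but I could easily mistake a similar drift for an effect of the gene.

Each mouse gets its own clock, starting at dissection, and every train gets a start time in my notebook. I'll alternate genotypes on the rig and reverse the order on successive days, so that both cover the same delays.

Matching alone could still leave a temporary difference buried in the average. I'll therefore plot LTD against elapsed time for each genotype, filling gaps with extra early and late slices.

If both plots show robust, level LTD, I'll stay with our standard recovery and make one comparison. If either changes through the day, I'll compare the genotypes within matched early and late windows and report both.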